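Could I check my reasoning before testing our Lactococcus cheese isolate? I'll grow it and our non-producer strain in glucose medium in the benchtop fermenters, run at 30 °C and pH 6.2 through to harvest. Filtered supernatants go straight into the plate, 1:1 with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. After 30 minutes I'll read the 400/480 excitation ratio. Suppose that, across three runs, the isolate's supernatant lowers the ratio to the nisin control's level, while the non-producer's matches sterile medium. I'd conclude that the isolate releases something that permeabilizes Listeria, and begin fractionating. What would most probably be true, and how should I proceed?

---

The assay relies on intact Listeria holding their cytoplasm above the buffer pH, so that membrane damage pulls the internal pH toward 6.2 and lowers the ratio. With a lactic acid bacterium, the obvious alternative is that the sample simply acidifies the well. Here the cultures stay at pH 6.2 until harvest and are mixed into MES at the same pH, leaving 100 mM buffer, so that explanation is effectively excluded.

Lactate could still carry protons into intact cells, and pH control lets it accumulate. With a pKa near 3.9, however, only about half a percent is undissociated at pH 6.2. Even 100 mM lactate in the well gives only about 0.5 mM free acid. More decisively, the non-producer was grown the same way and should contribute broadly similar lactate and neutralizing base, yet it matches sterile medium. A modest difference in fermentation yield is unlikely to turn no response into a full one.

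Medium fluorescence could distort the ratio, particularly at 400 nm, but the sterile and spent medium controls make that improbable. The isolate would need its own optical interference that happened to match nisin in three runs. Phage would pass through the filter, but lactococcal phages are not expected to infect Listeria. Bacteriocin can adsorb to producer cells near pH 6, but that would weaken the signal and could not create a positive.

The isolate very probably releases something that permeabilizes Listeria, at least to protons, and a complete response within 30 minutes fits a bacteriocin well. The result does not identify the compound, which could be nisin itself. Fractionation should go ahead as planned, using the same assay to follow activity.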